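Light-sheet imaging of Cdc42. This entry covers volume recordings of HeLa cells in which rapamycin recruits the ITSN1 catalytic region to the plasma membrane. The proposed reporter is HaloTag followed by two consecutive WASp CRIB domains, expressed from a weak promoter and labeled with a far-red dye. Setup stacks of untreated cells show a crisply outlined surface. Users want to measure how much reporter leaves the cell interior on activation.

1. Replace the reporter before booking time. Back-to-back WASp CRIB domains occupy the membrane before stimulation, even with a weak promoter. The outline cannot be assumed to show activity, and it probably limits further relocation on any microscope.

2. Build CRIB–fluorescent protein–CRIB, dimericTomato–CRIB and a monomeric single-domain reference. The first two partly prevent resting localization and relocate better than one domain.

3. Image each at rest beside free fluorescent protein, and reject strong outlines. The evidence for tandem prelocalization is qualitative and limited to one construct, so include the HaloTag version too.

4. Record dim cells for five minutes after rapamycin, because surplus reporter hides relocation.

5. Calculate 100 × (1 − after/before) from background-corrected cytosolic intensities. Expect the dimer to lose roughly 30%, twice as much as the single domain.

6. Confirm a rising membrane-to-cytosol ratio, using a membrane marker because shape changes can mimic recruitment.

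7. Test Rac and Rho activators, then anchored active GTPases, because the dimer can bind overexpressed active Rac1.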